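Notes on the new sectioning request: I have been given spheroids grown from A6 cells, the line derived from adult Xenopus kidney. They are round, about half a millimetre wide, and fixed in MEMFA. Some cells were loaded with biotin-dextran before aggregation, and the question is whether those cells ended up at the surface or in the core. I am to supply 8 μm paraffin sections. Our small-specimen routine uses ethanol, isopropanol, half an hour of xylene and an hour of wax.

These are little balls of frog cells with a lineage tracer, so I should ask whether they need the same handling as blastulae. Whole early Xenopus embryos reportedly cut better after 12–16 hours in xylene and an hour in paraffin at 65°C. The suggested reason, still untested, is that their tightly packed yolk retains alcohol through a short clearing step and then fails to take up wax.

What matters, then, is what the cells contain. A6 cells are a cultured adult kidney line and carry no yolk platelets. Sharing a species, a fixative and a tracer with those embryos gives me no grounds for an overnight soak, and the ordinary concern about making tissue brittle still holds.

I will use our routine as written. After both alcohols, the spheroids get 30 minutes in xylene and an hour in wax. I will cut a spare block to confirm that the cores are firm, then collect serial sections, detect the biotin with streptavidin, and score cell positions in the sections nearest each spheroid's middle.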